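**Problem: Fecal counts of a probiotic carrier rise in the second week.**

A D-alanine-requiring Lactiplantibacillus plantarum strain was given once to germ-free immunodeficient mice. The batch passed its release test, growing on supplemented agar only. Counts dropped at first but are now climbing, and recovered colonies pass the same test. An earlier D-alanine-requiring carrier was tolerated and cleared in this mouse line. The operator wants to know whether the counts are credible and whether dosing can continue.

**Cause:** Release results come from plates containing either abundant D-alanine or none. An animal may supply a small amount, for example through its diet, and strains with the same requirement can differ widely in how much is enough. A carrier can thus multiply without reverting and still pass every release test.

**Action:** Pause dosing and find the lowest concentration that supports each carrier.

1. Confirm the identity of the recovered colonies. Culture them alongside the original batch and the earlier, tolerated carrier.
2. Wash each culture twice so that leftover supplement cannot distort the lowest concentrations.
3. Seed equal, small numbers into duplicate tubes of defined medium. Include zero D-alanine and a twofold series reaching the full supplement.
4. Take viable counts initially and after several normal generation times. Complete three independent runs.
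5. Calculate log2(final/initial) and plot it against concentration. Note where net growth first appears above the zero control and where it levels off. Widen the series if either point is missing.
6. Compare the onset concentrations, which matter most. If the current carrier starts far below the earlier one, treat it as slowly replicating in the host and choose the more stringent strain.
7. Before resuming, pilot the chosen dose in the same mouse line for four weeks or longer, with wild-type controls and humane endpoints. Keep counting beyond the first week, retest isolates with and without D-alanine, and monitor inflammatory cytokines as well as burden.

**Interpretation:** Isolates that grow without supplement indicate genetic escape or contamination. Rising numbers of dependent isolates suggest nutritional rescue. A tenfold rise takes only a little over three net doublings, so very slow growth is sufficient.

**Limits:** The curve does not identify the nutrient's source or establish a safe cutoff. Recheck after changing the diet, dose or host.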